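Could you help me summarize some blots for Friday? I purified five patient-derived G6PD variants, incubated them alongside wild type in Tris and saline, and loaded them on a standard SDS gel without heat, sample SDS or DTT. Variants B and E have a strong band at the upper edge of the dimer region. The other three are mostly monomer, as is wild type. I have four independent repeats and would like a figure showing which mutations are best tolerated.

A quick plot of total dimer would present B and E as the best tolerated, when they are your leading suspects. Working G6PD largely separates under these partially native conditions, leaving only about 30% dimer. Poor binding of structural NADP+ yields a defective dimer that holds together and lags behind.

Start by redrawing your boxes. Give the upper, middle and lower dimer bands one each, and the monomer a fourth. Subtract background and express each as a share of their sum. Plot those shares for all four repeats, and test each against wild type with one-way ANOVA and Dunnett's test.

If B and E gain upper dimer and lose monomer, label them as probably defective. Keep the other three level until you have specific activities and thermostability, since this gel misses many milder defects.

Next, make sure full denaturation removes the lag, and examine B and E by activity assay and size exclusion. Not every lab finds this pattern, so run K403Q as a defective control to check that yours does.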